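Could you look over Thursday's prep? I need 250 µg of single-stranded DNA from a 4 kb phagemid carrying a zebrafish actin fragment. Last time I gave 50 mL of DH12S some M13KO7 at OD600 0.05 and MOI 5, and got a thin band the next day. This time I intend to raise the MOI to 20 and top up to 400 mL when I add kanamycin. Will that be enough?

Probably not. Your yield depends on how many cells the helper infects initially. Extra phage adds nothing, and topping up could erase production altogether.

Instead, grow two 200 mL cultures in 2 L baffled flasks to OD600 0.6, which should give several times more per milliliter. Add 3 × 10¹¹ pfu to each, about MOI 3. Rest them for 30 minutes, shake for 90, add kanamycin to 75 µg/mL, and continue overnight undiluted.

Other groups have had mixed results, so compare digested particles from 1 mL against a small early-infected control before purifying.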